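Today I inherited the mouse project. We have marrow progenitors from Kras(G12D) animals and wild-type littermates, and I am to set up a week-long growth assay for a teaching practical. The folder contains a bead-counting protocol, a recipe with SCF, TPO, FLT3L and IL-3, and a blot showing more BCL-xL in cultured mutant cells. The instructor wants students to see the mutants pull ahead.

A mutation's growth effect can depend on the cytokines. Human iPSC-derived KRAS(G13C) heterozygotes cycle and survive better in SCF plus FLT3L, yet trail wild type given IL-3. Our recipe could therefore spoil the demonstration, and the blot cannot reassure me, since it represents survivors.

I'll seed equal numbers in SCF plus FLT3L, that pair plus IL-3, and the full recipe, then compare mutant-to-wild-type viable counts. Findings differ between labs, and my species and allele differ too, so I'll verify the direction across mice before choosing.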